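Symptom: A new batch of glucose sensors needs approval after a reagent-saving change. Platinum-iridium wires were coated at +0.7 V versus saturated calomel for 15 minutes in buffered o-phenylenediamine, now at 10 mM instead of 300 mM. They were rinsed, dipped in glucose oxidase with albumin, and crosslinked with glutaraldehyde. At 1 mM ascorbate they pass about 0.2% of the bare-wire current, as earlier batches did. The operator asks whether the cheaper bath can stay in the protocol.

Assessment: The cheaper bath can stay, subject to routine calibration. Diluting the monomer is a concern when glucose oxidase is dissolved in the deposition bath and must be caught in the growing polymer. In that process, a weak bath can sharply reduce active enzyme while leaving the barrier intact, although laboratories differ on the effect and it needs checking locally.

Here the enzyme was applied after the film had formed. Its loading is set by the dipping and crosslinking, and the polymer serves only to exclude interferents while admitting hydrogen peroxide. Because the film is self-sealing, a few millimolar monomer is generally enough for that job. The ascorbate result can be read at face value as evidence of a good barrier.

Action: Complete the normal release checks on several wires.

1. Confirm that coated current divided by bare current at 1 mM ascorbate lies around 0.1–0.3% across the batch. Include a lower concentration, because the response is nonlinear.
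2. Record a hydrogen peroxide calibration to verify that the electrode detects the enzyme's product.
3. Run glucose standards toward saturation and fit current density to J = Jmax/(1 + KM/[glucose]). Compare the sensitivity, approximately Jmax/KM, with your records for this design.
4. Divide the glucose slope by the peroxide slope for each wire. If this ratio is unusually low while peroxide detection is normal, inspect the enzyme stock and the crosslinking step.
5. Calculate ascorbate current over glucose current at the concentrations expected in samples, and release the batch if it meets your usual limit.

Outcome: If these checks pass, write 10 mM into the protocol and continue ordinary stability monitoring. There is no need to restore 300 mM or to run a monomer series for the sake of enzyme loading. Revisit the concentration only if barrier performance slips or the enzyme is moved into the deposition bath.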